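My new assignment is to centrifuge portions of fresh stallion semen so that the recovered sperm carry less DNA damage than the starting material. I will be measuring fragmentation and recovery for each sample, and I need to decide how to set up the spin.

Simply catching the cells on 40% iodixanol won't help me, because dead and fragmented sperm stay afloat there too. At 30%, most of them sink while the good ones rise. That should remove about two-thirds of the fragmentation and leave me just over half the sperm, though only around a fifth from badly affected samples.

I'll mix extended semen equally with 60% stock, place 2 ml between 2 ml layers of 40% and 20%, and spin at room temperature for 20 minutes at 1,000 × g. The band I'll keep is at the 20%/30% boundary.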